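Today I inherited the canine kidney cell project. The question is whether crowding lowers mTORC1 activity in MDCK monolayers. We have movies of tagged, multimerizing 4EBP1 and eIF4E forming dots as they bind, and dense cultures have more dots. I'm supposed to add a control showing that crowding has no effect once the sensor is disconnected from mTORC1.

My instinct is T37A/T46A/S65A/T70A, but that still gains dots when mTORC1 shuts down. Used as a counter-test, it could make real signaling look artifactual. For constitutive dots, I need all the other serines and threonines changed to alanine too, or the less proven RAIP-to-alanine version. Saturation could hide clumping, so I'll add nonbinding Y54A/L59A. The evidence is from human lines and isn't consistent across labs. I'll therefore compare these mutants with and without Torin1 in equally bright MDCK cells, accepting an always-on construct only if it stays equally high.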